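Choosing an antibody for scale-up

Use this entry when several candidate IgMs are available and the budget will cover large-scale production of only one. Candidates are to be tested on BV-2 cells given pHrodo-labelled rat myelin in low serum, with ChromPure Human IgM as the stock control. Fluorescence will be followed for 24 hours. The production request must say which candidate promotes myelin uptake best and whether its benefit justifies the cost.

1. Put vehicle, control IgM and the candidates on every plate, all with cells and myelin. Vehicle matters most, because our stock control lowers the basal signal in this assay. A shared low denominator leaves the ranking intact, but it can make a whole panel of inactive antibodies seem worth producing.

2. Match buffers and antibody doses, for example at 20 and 80 µg/mL, so that the groups are comparable. Use 0.5% serum that has not been heat-inactivated, which keeps complement available.

3. Image every two hours for 24 hours, subtract background and calculate the area under each curve. This captures the full time course in one value.

4. For each candidate and dose, calculate T/V, T/C and C/V, where T is the candidate, C the control IgM and V vehicle. Since T/C = (T/V)/(C/V), a control at three quarters of vehicle would give an inactive candidate an apparent gain of a third.

5. Run at least three independent experiments, forming the ratios within each. Estimate confidence intervals from their logarithms and back-transform them. Replicate wells alone do not capture variation between experiments.

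6. Retain candidates whose T/V interval is above 1, which supports stimulation. Then require the same of T/C, which shows that the effect goes beyond that of an irrelevant IgM.

7. Before admitting older isotype-only scores, measure C/V in three independent experiments with the same cells, cargo, dose and duration. If it departs from 1, try exchanging the control into preservative-free buffer, and then a second nonbinding IgM. Neither is sure to remove the suppression, so keep the vehicle wells.

8. Enter all three ratios on the request, and weigh the cost against T/V, because that is the gain over basal uptake. Nominate the candidate with the highest T/V among those that pass both tests, and order no batch for one that beats only the control IgM.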